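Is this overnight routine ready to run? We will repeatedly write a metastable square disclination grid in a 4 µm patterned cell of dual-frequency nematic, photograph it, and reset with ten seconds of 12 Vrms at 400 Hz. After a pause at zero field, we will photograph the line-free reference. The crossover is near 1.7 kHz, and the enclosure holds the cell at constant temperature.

Overnight room cooling might ordinarily shift the crossover, but your enclosure takes care of that. The weak point is assuming that a brief forced alignment wipes out a state that has a barrier protecting it. Such states can reassemble on release, probably from structure that the forcing spared.

Your 400 Hz step will turn the director upright, but the grid can partly come back during the pause. Some references would then contain lines, and successive cycles would not be independent. Raising the amplitude would not reliably help.

Change the reset before running, so that it first passes through crossover, where vigorous director fluctuations disrupt the network. Program a constant 8 Vrms sweep from 5 kHz down to 1 kHz, initially lasting tens of seconds. Follow it with a 400 Hz hold, long enough to leave the cell mostly vertical and without lines, and then the pause. Supervise several cycles, viewing the relaxed texture without polarizers too, since they can hide fine lines. A few domain boundaries are acceptable, but if periodic patches remain, slow the sweep before leaving it unattended.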